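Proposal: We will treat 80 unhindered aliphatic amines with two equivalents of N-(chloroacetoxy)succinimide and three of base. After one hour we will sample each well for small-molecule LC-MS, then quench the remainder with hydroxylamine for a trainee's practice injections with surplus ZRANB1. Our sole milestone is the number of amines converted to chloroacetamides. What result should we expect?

Review: A crude mixture passes into a sensitive measurement here, and leftovers can make something present seem absent. Crude nuclear extract likewise hides its own DNA repair activity, probably because other proteins cover the substrate.

Hydroxylamine can indeed deprive ZRANB1 of its intact-protein signal, so a real screen would call for a tolerance test and probably no quench. The practice spectra may well be poor. To distort your count, however, the quencher would have to affect the conversion samples, which are drawn before it is added and contain no protein.

Expect most of these amines to convert, giving products about 76 Da heavier. Count them from the small-molecule traces as proposed, with no additional controls.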